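A microbiologist naturally assumes that diluting yeast in buffered saline leaves the number of living cells unchanged. Yet Candida mutants unable to make the sugar trehalose die in that buffer, probably from osmotic shock. Colony counts then blame the mutant's biology for deaths that occurred in the dilution tube.

Physiologists meet something similar when they trim chick retina for recording. Corners tend to launch a wave of electrical disturbance, probably through slight injury, that can silence the whole piece. Healthy tissue then seems unresponsive to light. In both cases, preparation changes the very property being measured.

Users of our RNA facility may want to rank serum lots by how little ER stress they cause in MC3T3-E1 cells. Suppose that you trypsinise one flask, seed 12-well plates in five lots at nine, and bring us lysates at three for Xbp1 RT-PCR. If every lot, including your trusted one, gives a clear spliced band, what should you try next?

Before ordering more serum, look at what all the wells have just been through. A disturbance shared by every sample can look like a fault in every sample. Replating corresponds to the dilution or the cut, and splicing to the lost colonies or silenced retina. Your stress readings will be too high, and good lots could be rejected.

The remedy differs, though. A kinder diluent or a rounder cut helps in those fields, but replacing trypsin with EDTA leaves this splicing much the same, because it tracks attachment and spreading. Passaging alone produces it in MC3T3-E1 cells, with a peak around six hours and a return to baseline by 24.

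Seed all wells in your trusted serum at least 24 hours before introducing the test lots, sparsely enough to stay subconfluent. Change the medium in every well, including the controls, and harvest together. Send us a subconfluent culture left undisturbed for 48 hours too. If your controls show more splicing than that sample, lengthen the recovery before ranking the lots.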